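A cotton seedling given a reporter gene by Agrobacterium also switches on wound genes. Strains that give more reporter signal provoke more wounding response, although why strains rank as they do is unknown. The strongest delivery can therefore distort the regulation being studied.

Candida yeast mutants that lack the sugar trehalose die during dilution in ordinary saline, probably from osmotic shock. Colony counts then understate how many survived the actual experiment.

The mechanisms differ, but in both cases a supporting step changes the cells being measured.

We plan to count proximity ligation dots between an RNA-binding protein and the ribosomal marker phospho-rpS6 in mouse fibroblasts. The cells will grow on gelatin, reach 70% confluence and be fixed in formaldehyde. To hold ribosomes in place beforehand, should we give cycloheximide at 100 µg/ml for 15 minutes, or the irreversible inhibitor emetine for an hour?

Both options act on cells that are still alive. Cells can react to a preparation step, and the assay then reports that reaction as normal biology.

| Part | Cotton | Yeast | Fibroblasts |
|---|---|---|---|
| Supporting step | Infection | Dilution | Elongation block |
| Unwanted change | Wound response | Death | Possible initiation arrest |
| Misreading | Normal regulation | Poor stress survival | Little ribosome association |

The direction of the error comes from HeLa cells. There, emetine or an hour of cycloheximide at 200 µg/ml can reduce the dots while inducing eIF2α phosphorylation, a marker of initiation arrest. Harsh treatment probably alters translation so that partners leave, even though ribosomes stay on mRNA. In fibroblasts this remains a suspicion.

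Choose the short cycloheximide treatment, at 37 °C, and fix promptly. Include a vehicle-only arm, and blot parallel cultures for phosphorylated and total eIF2α. Accept the treatment if background-subtracted dots match vehicle and phosphorylation stays at baseline. Otherwise, shorten it, lower the dose or omit it.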